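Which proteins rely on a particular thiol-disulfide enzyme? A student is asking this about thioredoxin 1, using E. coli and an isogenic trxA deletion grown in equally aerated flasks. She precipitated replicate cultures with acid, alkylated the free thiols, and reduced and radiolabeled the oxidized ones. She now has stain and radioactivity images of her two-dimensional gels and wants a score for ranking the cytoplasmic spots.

A quick ranking by radioactivity alone would mistake a more abundant protein for a more oxidized one. The right score follows from how the signal arises.

A spot's label is proportional to its amount of protein, its number of oxidizable cysteines and its oxidized fraction, f. Its stain is proportional to the amount of protein. Dividing label by stain removes abundance, and comparing the same spot between strains removes the cysteine count.

Now let a stable protein be made reduced, oxidized with rate constant a, reduced again with rate constant b, and diluted by growth at rate μ. At steady state, a(1 − f) = (b + μ)f, so:

f = a / (a + b + μ)

Aeration causes trouble when the deleted enzyme makes disulfides, as DsbA does. Background oxidation then stands in for the missing enzyme, keeping f high, and both strains need growing in filled, sealed tubes as well as in air. This student deleted trxA, which encodes a cytoplasmic reductase. Its loss lowers b and raises f, and oxygen cannot replace it. Aerobic oxidation actually supplies her signal, because f approaches zero in both strains as a falls. Her flasks are appropriate, and the ordinary analysis applies.

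1. Match spots across the images and subtract local background.
2. Normalize label and stain to several abundant spots unaffected by the deletion. Avoid proteins that thioredoxin may reduce.
3. Divide normalized label by normalized stain for each spot.
4. Divide the mutant value by the wild-type value, and rank the spots that rise consistently across replicates.
5. Inspect spots that shift or vanish, since their ratios may be unreliable.
6. Identify the leading proteins, and check for cytoplasmic location and conserved cysteines.

The ranked proteins are candidates. A deletion can also change oxidation indirectly, so direct reduction by thioredoxin needs its own test.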